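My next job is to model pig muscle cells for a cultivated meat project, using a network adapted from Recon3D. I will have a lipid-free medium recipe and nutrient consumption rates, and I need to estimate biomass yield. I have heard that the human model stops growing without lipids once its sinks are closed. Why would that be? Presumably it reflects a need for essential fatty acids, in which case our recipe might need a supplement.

Recon3D 3.01 does stop growing, but the cause is a known gap in the network. Its biomass lipids call for the placeholders Rtotal, Rtotal2 and Rtotal3, which it cannot make from real acyl-CoAs. A default triglyceride source normally covers for this. That gives me no reason to change our recipe.

For the pig version, I will maximise biomass with only medium and oxygen available, sinks and demands closed, and no expression limits. Growth means I can skip the patch. Otherwise I will briefly reopen just the triglyceride source. If that does nothing, I will hunt for another missing nutrient or blocked precursor.

If it rescues growth, I will close it and try the human repair first. One each of stearoyl-, palmitoyl-, oleoyl- and octadecadienoyl-CoA, an assumed mix, will reversibly form four Rtotal-CoA, and the three Rtotal forms will interconvert. Every donor must be producible, including my octadecadienoyl isomer, or the pool stays blocked. When the model grows on our recipe and creates no ATP or carbon with uptake shut, I will calculate the yield.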